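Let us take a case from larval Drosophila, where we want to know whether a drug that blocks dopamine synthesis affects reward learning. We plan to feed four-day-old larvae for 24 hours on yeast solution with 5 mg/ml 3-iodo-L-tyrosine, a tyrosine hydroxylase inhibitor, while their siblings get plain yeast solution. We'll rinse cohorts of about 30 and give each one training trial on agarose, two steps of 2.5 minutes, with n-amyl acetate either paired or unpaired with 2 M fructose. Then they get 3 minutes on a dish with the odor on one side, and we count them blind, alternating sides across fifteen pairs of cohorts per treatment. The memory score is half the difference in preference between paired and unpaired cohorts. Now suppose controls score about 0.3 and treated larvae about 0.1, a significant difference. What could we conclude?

Our score depends on a chain of abilities. Larvae must smell the odor, taste the fructose, associate the two, and then crawl to the appropriate side within three minutes. Comparing paired with unpaired cohorts cancels a shared bias toward the odor, but it does not cancel a weakened ability to sense or move. Larvae that learn normally but barely navigate will have both preferences pulled toward zero, shrinking the difference.

Is that a realistic possibility here? We are feeding the inhibitor to the whole animal for a day, a large part of larval life. Dopamine also contributes to locomotion, feeding and cuticle formation, and the treated larvae may end up slower or less developed than their siblings. Rinsing will not reverse those effects. If only a third as many larvae effectively made a choice, we would get roughly the observed fall from 0.3 to 0.1 with learning intact. Blind counting and replication cannot distinguish these explanations.

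We can conclude that the treatment lowers performance in this memory assay, but we cannot yet say that it impairs reward learning. We should test identically fed, untrained larvae for odor preference, fructose preference and crawling speed, and compare their size and stage. If those are normal, a learning or memory deficit becomes the reasonable reading. A shorter exposure would limit developmental effects, and rescue with L-DOPA would tie the deficit to dopamine synthesis.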